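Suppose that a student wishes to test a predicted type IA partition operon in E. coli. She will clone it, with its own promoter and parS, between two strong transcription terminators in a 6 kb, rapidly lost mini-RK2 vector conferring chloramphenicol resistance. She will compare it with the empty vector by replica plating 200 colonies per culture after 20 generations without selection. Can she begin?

Consider what can cross the edges of the insert. Her design contains transcription, but an insert can also affect its surroundings through a protein that moves along the DNA itself. A protein of that sort ignores the signals that stop transcription, and can repress genes thousands of bases away.

ParB behaves in this way after loading at parS, and much of a 6 kb circle is within reach. If it dampens replication or resistance, the student could count few resistant colonies even though the partition machinery is sound. She would then reject a correct prediction. Adding spacer DNA would offer no assurance, given the distances involved.

She needs two changes together. One is a symmetric, high-affinity lac operator at each end of the cassette, separating it from the origin, replication genes and marker. The other is lacIq on the plasmid itself. With operators alone, a functional cassette can be lost from most cells within 20 generations, while abundant LacI can restore stabilization, probably by keeping the operators occupied and ParB confined. Support for this design is still limited, so she should build empty and cassette-bearing vectors, each with and without lacIq, and passage all four without IPTG.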